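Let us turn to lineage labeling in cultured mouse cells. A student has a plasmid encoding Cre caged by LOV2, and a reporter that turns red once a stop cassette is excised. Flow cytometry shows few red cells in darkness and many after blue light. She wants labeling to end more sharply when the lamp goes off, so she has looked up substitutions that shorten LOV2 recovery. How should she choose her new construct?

She could take the fastest mutant and reuse her old background figure. But recovery mutations, fast or slow, often damage the switch, perhaps by loosening the fold that holds the Jα helix. She should expect more dark activity, and because excision is permanent, every day of culture adds falsely labeled cells.

So first, she builds several candidates. Second, and this matters most, she grows each beside the parent for the same time, with and without light, and discards any that leak or fail to respond.

Third, she fixes the temperature, which strongly affects recombination, and measures the ceiling reached with saturating light, since cells lacking the plasmid cannot convert. She reports the dark fraction on its own, and induction as (light − dark)/(ceiling − dark).

Fourth, she pulses the survivors with periods of 10 and 60 seconds, lit for 10 to 50% of the time. A faster switch lags across long gaps and catches up across short ones. A weakened enzyme stays behind.

Fifth, she estimates deactivation in the fusion, where the speedup may be a small part of the published one. The active fraction follows dp/dt = kon(1 − p) − koff·p, with kon proportional to intensity, about one per second in bright light. With DNA sites saturated, the rate R is R0 times the binomial probability that at least x of four subunits are active. Induction is 1 − exp(−∫R dt). She fits koff and R0 for each variant. The model has no dark activity, so it does not suit leaky ones.

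Finally, she repeats the fit across x, confirms that the parent shuts off in tens of seconds, and quotes mutant-to-parent ratios, because absolute koff depends on x.

The evidence for leak comes from a single yeast fusion, and other laboratories disagree about it. Check it in your own cells.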